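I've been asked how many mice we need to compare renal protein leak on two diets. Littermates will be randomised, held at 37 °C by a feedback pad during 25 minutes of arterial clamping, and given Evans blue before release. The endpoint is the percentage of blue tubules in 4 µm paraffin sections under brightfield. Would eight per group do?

Body temperature is the familiar source of scatter, but the pad controls it. Any power calculation, though, assumes that a marker visible in bulk is still readable after embedding and slicing. If too little remains in the light path, everything scores near the floor, and replication cannot recover the difference.

In rats, leaked Evans blue can be invisible in such sections while blood in vessels stays blue, perhaps through thinness or extraction. For mice that is only a suspicion, but it would make the diets look falsely alike.

Before choosing a number, I'll take a few injured and sham kidneys, photograph their cut faces, and compare unstained sections with neighbours immunostained for albumin, using a peroxidase quench and no-primary controls. Brown tubules that are colourless next door would confirm that the dye misses leak. Unless the two maps agree, I'll keep the dye for gross leak and reperfusion only, and calculate group size from the between-mouse variation in albumin-positive tubules.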